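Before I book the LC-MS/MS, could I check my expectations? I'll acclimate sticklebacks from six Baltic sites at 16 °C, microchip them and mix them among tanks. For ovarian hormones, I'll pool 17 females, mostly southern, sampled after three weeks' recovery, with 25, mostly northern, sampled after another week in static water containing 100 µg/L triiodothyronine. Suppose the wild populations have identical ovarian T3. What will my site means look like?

Mixing the fish takes care of tank effects, but your two sampling groups line up with geography. Would the extra week matter? After three weeks' recovery, time alone would probably change little, but that week is spent in T3, the very hormone you're measuring. Your 100 µg/L is 100 ng/mL, whereas natural tissue levels are roughly a few ng/g or less. Fish absorb T3 from water, and ovaries take it up from blood. Clearance and feedback are unlikely to cancel a week of that exposure, and LC-MS/MS can't distinguish absorbed T3 from their own.

Each site mean will therefore track its proportion of treated females. With so little overlap between regions, adjusting statistically would be shaky. I'd compare sites using only untreated fish, sampling more northern females before dosing, or split every site evenly between control and T3.

As planned, your northern sites will show higher ovarian T3, quite possibly severalfold, and you'll have an apparent north–south difference created by the treatment, even though the wild populations are identical.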